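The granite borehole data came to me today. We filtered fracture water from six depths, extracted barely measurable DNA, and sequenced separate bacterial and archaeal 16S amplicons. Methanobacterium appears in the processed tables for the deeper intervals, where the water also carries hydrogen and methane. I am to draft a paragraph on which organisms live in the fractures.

Before I call this methanogen a resident, I need to know what "processed" means. If we only deleted published contaminant genera, its origin is untested. Those lists come mostly from bacterial surveys, yet archaea, methanogens included, also turn up in extraction blanks. With so little DNA, a stray methanogen could pass the filter and match our chemistry by coincidence.

My first question is therefore whether any blanks were sequenced with the archaeal primers. A blank run with bacteria-specific primers cannot answer this. I want field, drilling water, extraction, and no-template controls sequenced with both sets, even if the gel shows nothing.

Then I will return to the unfiltered table and compare counts and prevalence for each exact Methanobacterium variant. Variants that recur in fracture water and are absent from those controls are probable residents, which I will check with an independent extraction. Those comparably represented in controls are possible contaminants, although I must look for spillover from rich neighboring samples before deleting them. If suitable controls cannot be had, my paragraph will say that the origin is unresolved.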